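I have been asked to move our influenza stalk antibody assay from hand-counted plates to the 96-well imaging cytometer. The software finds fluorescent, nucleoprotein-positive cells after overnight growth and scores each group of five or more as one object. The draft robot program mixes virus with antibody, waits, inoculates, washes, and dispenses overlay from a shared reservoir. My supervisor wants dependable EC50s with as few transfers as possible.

That shared reservoir has to go. The imager only scores infections that spread, and a stalk antibody may do most of its work after entry. Washing it out could cost me around tenfold in apparent potency. I'll dispense overlay from a dilution plate, giving every well its full antibody concentration overnight.

The transfer I can probably save is the initial mixing. That shortcut has little evidence behind it, so I'll compare overlay-only and continuous dosing in triplicate, and delete preincubation only if their EC50s agree.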